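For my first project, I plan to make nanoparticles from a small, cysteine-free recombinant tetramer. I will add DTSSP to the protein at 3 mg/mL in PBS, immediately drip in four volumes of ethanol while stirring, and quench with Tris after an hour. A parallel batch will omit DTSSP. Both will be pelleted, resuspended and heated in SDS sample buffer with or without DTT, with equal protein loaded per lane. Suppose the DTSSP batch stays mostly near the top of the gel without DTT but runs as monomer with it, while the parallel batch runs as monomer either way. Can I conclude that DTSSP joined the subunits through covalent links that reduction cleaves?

The observation to explain is a large species that survives heating in SDS, appears only with DTSSP and returns to monomer with DTT. DTSSP reacts with amines at both ends and has a disulfide in its spacer, so this is its expected behaviour. The question is whether anything else would produce the same four lanes.

Ethanol can aggregate proteins, and some aggregates resist SDS. However, the parallel batch receives the same ethanol, pelleting and heating, and runs as monomer without DTT. That rules out persistent aggregation from the procedure alone, as well as survival of the native tetramer. Disulfides between the protein's own residues could also give a reducible smear, but there are no cysteines, leaving DTSSP as the only source of disulfide bonds.

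Hydrolysis of the reagent or poor solubility in 80% ethanol could reduce crosslinking efficiency, but would not create the shift. Attachment at only one end would add little mass, and would not plausibly make most of the protein resist hot SDS in a way that DTT fully reverses. Unequal recovery is not an explanation either, since loading is matched and the shifted material reappears as monomer in the same preparation.

Material near the top of the gel is probably much larger than one small tetramer, suggesting links between tetramers as well. Particle size and uniformity are separate questions on which the proposed conclusion does not depend.

The risk of a misleading result is therefore very small with the controls already planned. The experiment can proceed as described, and that pattern would justify concluding that DTSSP joined the subunits through covalent links that reduction cleaves.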